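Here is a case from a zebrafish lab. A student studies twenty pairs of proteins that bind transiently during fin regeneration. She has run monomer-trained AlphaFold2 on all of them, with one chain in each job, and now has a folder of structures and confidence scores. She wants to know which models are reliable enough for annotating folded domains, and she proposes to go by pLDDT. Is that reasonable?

Yes, it is. Confidence falls short when this network docks two chains, because well-folded partners can sit in a wrong pose. There, interface energy after constrained relaxation tends to discriminate better, although labs report mixed results and you would check it on solved complexes. But each of her jobs contained one chain. She has no docking pose to judge and no interface to score. Her question concerns local structure, which is what pLDDT assesses. She should read it along each sequence, annotate the confident regions, and treat the low-scoring stretches as uncertain.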